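Dear student,

An eye specialist would naturally trust a gap that appears in slice after slice of an optical scan. Yet conventional scanners detect only one polarization of light, and collagen can alter that polarization. Intact tissue beside the optic nerve can then look dark in every view.

A formulator feels equally safe when thermal, diffraction and infrared tests all suggest that milling has tucked a drug inside its carrier. Much of a fragile drug may nevertheless be gone, probably through heat and shear, because none of those tests counts intact molecules. In both fields, a single fault passes every check. Now consider your proposal.

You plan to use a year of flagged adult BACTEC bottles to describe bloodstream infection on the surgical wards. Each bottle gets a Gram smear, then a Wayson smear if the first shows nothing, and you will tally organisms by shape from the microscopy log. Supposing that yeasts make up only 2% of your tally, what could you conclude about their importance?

Your second test examines the same material in much the same way as your first. Whatever defeats one is liable to defeat the other, so certain kinds of case quietly drop out. Your two smears resemble the repeated slices, and their agreement is no more an inventory than the formulator's three tests were. Your 2% would probably be too low.

Which organisms drop out has to be learned from culture. Expect yeasts, mostly Candida albicans, to form about half of what grows after two blank smears, far beyond their usual share. That estimate comes from one centre, and the explanation, perhaps sparse or clumped cells missing the drop, is untested.

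Link your log to final identifications. For each group, count those seen on Gram (G), only on Wayson (W), and on neither (M). Report M/(G+W+M) group by group, and judge the importance of yeasts from the culture totals.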